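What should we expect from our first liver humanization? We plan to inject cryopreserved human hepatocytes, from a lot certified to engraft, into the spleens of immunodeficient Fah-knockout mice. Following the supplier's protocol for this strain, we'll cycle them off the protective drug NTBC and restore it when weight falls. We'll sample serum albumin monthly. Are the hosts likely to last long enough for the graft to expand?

Most people would worry about frozen cells, but your lot is already known to engraft. The less obvious question is whether an indirect warning sign is being used where it was calibrated, because such rules carry their source's rates with them. In bacteria, for instance, borrowing another species' replication speed can make one gene copy look like a duplication, probably because copying is slower than assumed.

The weight rule has that trouble in Fah-knockout rats. They die after about ten days without NTBC, and weight reflects their liver damage so unreliably that they need a fixed calendar of seven days at 0.2 mg/L and four at 5 mg/L.

Your animals, however, are mice, of the very strain for which the protocol was written. They survive four to eight weeks of withdrawal, and weight-guided rescue works in them. Expect weight to dip and recover, most hosts to tolerate cycling, and human albumin to climb over months, with variation between animals. Follow the protocol as written.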